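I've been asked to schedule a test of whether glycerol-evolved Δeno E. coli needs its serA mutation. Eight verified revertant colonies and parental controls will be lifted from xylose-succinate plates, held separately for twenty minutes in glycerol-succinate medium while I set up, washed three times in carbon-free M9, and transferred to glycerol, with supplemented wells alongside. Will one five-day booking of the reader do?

Succinate carryover is the obvious worry, but three washes deal with that.

More interesting is that the impaired cells meet their test substrate beforehand, in a medium that permits growth. That can let rare, better-growing variants take over. In this strain, a full preculture on glycerol and succinate probably enriches fresh serA mutants, whose growth makes the original mutation look dispensable. That would cost me a second run.

But enrichment takes generations, and twenty minutes in minimal medium is less than one doubling. Even a suppressor already present couldn't appreciably increase its share. The real multiplication happens on the plates, which contain no glycerol.

I'll leave the holding step as written and book the single five-day slot.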